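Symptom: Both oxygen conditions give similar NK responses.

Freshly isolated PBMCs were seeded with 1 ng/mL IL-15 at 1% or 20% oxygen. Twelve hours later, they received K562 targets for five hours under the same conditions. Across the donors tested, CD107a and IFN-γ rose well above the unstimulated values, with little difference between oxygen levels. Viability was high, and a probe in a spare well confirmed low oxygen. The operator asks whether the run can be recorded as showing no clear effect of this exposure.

Likely cause: This exposure had little measurable effect on these responses, and the result can be taken at face value.

Similar values can mislead after about a week in low-dose IL-15. By then, normoxic NK cells have divided and lost cytokine output, while hypoxic cells have barely divided. Suppression that was visible on day 3 can give way to equal CD107a and higher IFN-γ in hypoxia. These cells were fresh and spent only seventeen hours in culture, including the challenge. Resting NK cells do not pass through successive divisions in that time, so proliferation cannot have lowered the control. A division dye would add nothing here.

Action: Finish the standard analysis.

1. Confirm that the same live, single, CD3-negative and CD56-positive gates were used in both arms, and that each sample contains enough NK events.
2. Check that the 20% wells responded within your laboratory's normal range. A clear response below saturation leaves room to detect a decrease.
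3. File the oxygen readings and viability values with the run, since they show that healthy cells received the intended treatment.
4. Subtract the unstimulated percentage from the stimulated percentage for every donor, marker and oxygen level.
5. Divide each corrected 1% value by its paired 20% value, and display both values alongside the ratio.
6. Calculate a confidence interval across donors on the log ratios, then convert it back. A narrow interval around 1 argues against a large effect, whereas a wide one means that more donors are needed.
7. Record that no clear difference in CD107a or IFN-γ was detected after twelve hours of conditioning and a five-hour challenge.

The run does not need to be repeated on account of its timing. Keep the statement to the exposure and markers tested, because longer conditioning and actual target killing are separate questions.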